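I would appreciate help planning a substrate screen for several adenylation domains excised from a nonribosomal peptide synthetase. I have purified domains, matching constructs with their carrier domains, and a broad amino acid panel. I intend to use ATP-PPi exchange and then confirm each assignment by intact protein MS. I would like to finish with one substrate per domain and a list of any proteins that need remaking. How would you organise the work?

Run exchange first, but put no protein on your remake list because of that assay alone. A functional domain can give no exchange signal and still reveal its substrate by hydroxylamine trapping, even when other domains from the same enzyme exchange normally. Exchange labels ATP only through the reverse reaction. Trapping needs just the forward reaction, turning the adenylate into a hydroxamate that gives a coloured complex with iron.

Take every silent domain through the same panel again as follows.

1. Prepare a solution of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate at pH 8.0.
2. Prepare another of 100 mM Tris, 20 mM ATP and 20 µM enzyme, also at pH 8.0.
3. Mix 150 µL of each and incubate at 30 °C for 16 h.
4. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl.
5. Centrifuge for 5 min at 17,000g, then read 200 µL at 540 nm against blanks. Substrates that give colour above the blanks are your candidates.

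The MS confirmation needs two conditions. In vitro, a fungal glycine-activating module supplied with excess substrate attaches several residues within minutes, so the expected single-residue shift is hidden. Other modules load just one, and you should not presume which kind you have.

6. Incubate 100 µM holo protein, including its carrier domain, with two equivalents each of amino acid and ATP in magnesium-containing buffer for 10 min at 25 °C. This largely restores the single-residue shift where chains would obscure it. Look for a gain equal to the amino acid mass minus water.
7. Set up a parallel reaction with 1 mM amino acid and 5 mM ATP, and look for multiples of that gain. The limited reaction alone would understate real chain-building activity.

Assign each substrate from an exchange or trapping signal together with the matching mass shift. For a domain that is blank in both screens, repeat trapping next to a known active domain and its substrate. When only the control responds, put that domain on your list and revisit its construct and panel.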